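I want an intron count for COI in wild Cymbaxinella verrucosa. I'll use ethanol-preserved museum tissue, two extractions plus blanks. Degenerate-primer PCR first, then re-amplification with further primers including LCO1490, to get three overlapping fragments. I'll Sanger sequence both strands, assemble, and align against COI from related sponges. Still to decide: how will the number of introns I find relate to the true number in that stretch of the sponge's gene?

The first thing I would weigh is fragment length. Sponge COI introns are typically around a kilobase, so one could turn a 500-base product into roughly 1.5 kb. Ordinary PCR manages that with an extension of two minutes or so, but museum DNA can range from many kilobases to a few hundred bases. An intron could also split a primer site. For either problem to give you a falsely low count, however, an intron-free template would have to amplify in its place. The sponge's mitochondrial copies should be essentially uniform and greatly outnumber any nuclear pseudogene, so the likely symptom is a missing fragment, which you would notice.

The other concern is foreign DNA. Two rounds with broad primers can amplify traces, and blanks will not reveal organisms living on the sponge. Encrusting zoanthids are relevant here because they can carry COI introns themselves. But a contaminant would have to dominate the product and then pass as sponge sequence. Each intron comes physically joined to its flanking exons, and a few hundred bases of those should readily distinguish a sponge from a cnidarian, fungus or alga. Mixed templates would generally give mixed traces. With two extractions, matching overlaps and your alignment, unnoticed misattribution is unlikely, provided you check each fragment's identity separately.

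If the three fragments assemble into a continuous sponge sequence, the number you find should equal the true number between the outer primers. Introns will appear as large insertions whose removal restores the COI reading frame. Sanger reads reach roughly 700–900 bases, so long products may need internal sequencing primers. If a fragment fails, report the count as a minimum until you close that gap with shorter amplicons or shifted primers.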